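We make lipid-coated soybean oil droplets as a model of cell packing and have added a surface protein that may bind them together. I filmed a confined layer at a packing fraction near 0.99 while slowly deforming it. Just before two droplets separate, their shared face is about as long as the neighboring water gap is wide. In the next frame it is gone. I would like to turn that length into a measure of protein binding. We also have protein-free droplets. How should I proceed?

That length alone cannot establish binding. Your conversion would assume that a non-adhesive contact shrinks smoothly to zero, but such contacts can also collapse suddenly from about one junction width. The mechanism is unknown, and the evidence comes from a single emulsion system, so establish your own baseline.

1. Film the protein-free droplets first, matching size distribution, chamber depth and deformation rate. This is the essential control.
2. For many exchanges in both preparations, trace flat length, junction width and the distance between junction centers. Record their values when shrinkage suddenly accelerates. The last visible frame gives only an order of magnitude.
3. Change the camera rate and deformation rate separately to see whether that onset moves.
4. Measure packing at the droplet equators in each movie. It sets junction size and can influence yielding more than adhesion does.
5. Compare onset lengths, in junction widths, at equal packing.

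If both preparations collapse near one width, this measurement gives no evidence of binding. If they differ reproducibly, confirm adhesion independently, for example from contact angles between resting pairs.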